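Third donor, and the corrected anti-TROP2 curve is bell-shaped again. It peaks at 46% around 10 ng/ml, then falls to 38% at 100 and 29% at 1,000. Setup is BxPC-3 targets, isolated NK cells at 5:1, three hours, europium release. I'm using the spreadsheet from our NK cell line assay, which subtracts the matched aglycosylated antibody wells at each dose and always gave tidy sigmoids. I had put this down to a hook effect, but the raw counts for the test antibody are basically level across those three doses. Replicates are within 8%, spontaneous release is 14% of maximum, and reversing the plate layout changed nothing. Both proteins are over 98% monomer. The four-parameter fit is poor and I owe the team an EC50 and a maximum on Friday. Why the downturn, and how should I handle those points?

The downturn comes from the subtraction. Your test counts are level, so the aglycosylated wells must be rising, by about 17 points between 10 and 1,000 ng/ml. That control probably has residual Fc activity. Primary NK cells can be far more sensitive than a cell line, so an antibody without its glycan can look silent with the line yet drive killing at high doses with donor cells. Subtracting it then removes real killing from your plateau.

For Friday, you can use the data you have:

1. Recalculate both antibodies separately as 100 × (sample minus spontaneous)/(maximum minus spontaneous), and plot them together to confirm the control rises.
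2. Keep all the points. If you want antibody-dependent lysis, subtract one no-antibody value per donor. Without those wells, use the control's flat low-dose baseline and say so.
3. Fit each donor separately, then report the geometric mean EC50 and mean maximum with their ranges. Expect a plateau around 46% above baseline, or somewhat higher if the control was already active at 10 ng/ml. If too few doses cover the rise, call the EC50 provisional.
4. Show the control curve, giving its top-dose lysis instead of an EC50 if it is still climbing. Explain the changed calculation, reprocessing any cell line data you compare against.

Afterwards, test the control's top doses with CD16 blockade and on targets alone, to separate Fc activity from direct toxicity. If it was enzymatically deglycosylated, check for leftover glycan by mass spectrometry. A LALA-PG version or F(ab')2, plus an irrelevant IgG1, would make better negatives next time, provided they match the no-antibody wells with your donors' cells.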